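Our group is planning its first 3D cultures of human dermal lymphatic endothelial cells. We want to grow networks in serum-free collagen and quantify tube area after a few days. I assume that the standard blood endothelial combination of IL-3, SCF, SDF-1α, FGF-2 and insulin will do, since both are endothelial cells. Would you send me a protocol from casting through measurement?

You need one important change, which is to add forskolin, IBMX, SB239063 and tubacin from the first feed. Your five factors are right for blood endothelial cells, but dermal lymphatic cells respond with few tubes and mostly cords, which appear to fall apart. You would be trying to quantify tubes in gels that hardly contain any. With the four drugs, you get branched networks with open lumens within two to three days.

1. Start with cells between passages 3 and 9, the range in which this protocol holds.
2. Prepare the medium before casting. Use Medium 199 with Reduced Serum Supplement II, which supplies the insulin. Add FGF-2 to 50 ng/mL, and add IL-3, SCF and SDF-1α to 40 ng/mL each.
3. Complete it with forskolin at 10 µM, IBMX at 100 µM, SB239063 at 10 µM and tubacin at 10 µM.
4. Mix the cells into 2.5 mg/mL collagen I at 2 million per mL, dispense, and let the gels set for 30 minutes.
5. Cover them with the complete medium straight away.
6. Exchange the medium at 48 hours, keeping all five factors and all four drugs.
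7. Fix the cultures at 72 hours.
8. Label some gels for CD31 and inspect confocal cross-sections. This confirms that the structures you are counting have lumens.
9. Stain the remaining gels with toluidine blue, and measure tube area at locations selected before you look at them.

You do not need VEGF-C or phorbol ester. Cultures longer than 72 hours, other cell sources, and media containing serum or VEGF-C would each need checking before you relied on them. Some of the drugs may be dispensable, but leave them out one at a time before trimming the recipe. For your first cultures, use the full combination from the moment the gels set and finish on day three.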